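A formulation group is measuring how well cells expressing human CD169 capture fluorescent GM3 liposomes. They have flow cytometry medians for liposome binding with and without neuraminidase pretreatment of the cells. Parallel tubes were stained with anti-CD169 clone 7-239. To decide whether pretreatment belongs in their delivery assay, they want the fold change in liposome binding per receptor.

The natural first move is to divide liposome fluorescence by 7-239 fluorescence, but this understates the gain. The cell's own sialic acids mask CD169 from both probes, despite the antibody's nanomolar binding.

Let N be surface receptor number, b the liposome binding per receptor, and a the fraction that 7-239 can label. After background subtraction, the liposome signal is proportional to Nb and the antibody signal to Na. Their quotient follows b/a. Neuraminidase raises both b and a, so part of the desired effect cancels.

The denominator should follow N alone. Clone 7D2 comes close, because it is little affected by masking even though it too blocks ligand binding. Repeat with each probe in its own tube, define R as the treated median over the buffer-only median, both background-subtracted, and calculate:

Fold change per receptor ≈ R(liposomes)/R(7D2).

Confirm that MAL-II staining falls and that CD169 blockade prevents capture. Support for 7D2 comes from one engineered line, so if it also rises substantially, check N by surface biotinylation and immunoblotting.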